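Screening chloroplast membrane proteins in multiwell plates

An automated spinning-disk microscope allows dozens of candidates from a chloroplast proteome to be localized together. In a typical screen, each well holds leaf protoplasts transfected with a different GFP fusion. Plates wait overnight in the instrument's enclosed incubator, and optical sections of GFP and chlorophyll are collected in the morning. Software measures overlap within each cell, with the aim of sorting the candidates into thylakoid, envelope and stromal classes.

The most consequential choice in this screen is where the plates spend the night. An enclosed incubator is dark, and a thylakoid protein imported in darkness may remain in the stroma. The software will then measure its position accurately and assign the wrong destination. Insertion may need the stronger proton motive force of illuminated thylakoids, although this explanation is unproven.

1. Raise the source plants with 12 hours of light during the laboratory's night and 12 hours of darkness during its day. Matching incubation to their light period improves the yield of healthy cells.
2. Include an inner envelope marker in every candidate transfection, because envelope and stromal proteins both overlap poorly with chlorophyll. Reserve wells for a soluble stromal marker.
3. Dispense the washed cells, in W5, into duplicate plates. Keep one dark and place the other under growth chamber lamps, both at 22 °C for 12 hours. Begin with the intensity used to grow the plants, as no optimum is established.
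4. Acquire about 16 cells per construct from each plate. Unmix GFP and chlorophyll if the instrument allows, and obtain Pearson coefficients against chlorophyll and the envelope marker.
5. Expect chlorophyll coefficients of roughly 0.7 for thylakoids and zero for stroma. Envelope proteins follow their marker closely and chlorophyll only weakly.
6. Classify a candidate from the lit plate whenever it moves onto chlorophyll there and the stromal control does not. Where duplicates agree, use either.

A plate already left dark overnight may be rescued by five hours of illumination, though this is less well documented. Adding cycloheximide as the lights come on tests whether existing protein relocates.

Retain the duplicates throughout the screen, since the light requirement is known only from overexpressed SCY1 and its truncations. Imaging establishes association with a membrane, and insertion must be tested biochemically.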